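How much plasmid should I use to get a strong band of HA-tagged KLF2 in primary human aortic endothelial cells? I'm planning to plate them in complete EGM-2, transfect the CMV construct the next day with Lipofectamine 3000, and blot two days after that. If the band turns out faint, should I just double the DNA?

Doubling the DNA is the usual move, but it gives no reliable gain in cells plated the day before. Expect a faint band unless you change the medium's contents: MRT67307 raises expression in these cells four- to fivefold.

Start at 2.5 µg DNA per million cells, adding 5 µM drug just before the complexes. Rinse at 4 hours and **put 5 µM back into the fresh complete medium**, because exposure only before or during transfection fails. Treat empty-vector wells identically. Wash the drug out at about 24 hours and blot at 48.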